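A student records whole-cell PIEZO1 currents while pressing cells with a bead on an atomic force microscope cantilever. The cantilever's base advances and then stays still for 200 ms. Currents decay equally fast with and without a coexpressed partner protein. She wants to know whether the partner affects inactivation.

**Do matching decays exclude an effect?**
No. Cells relax under the bead, so channels probably also close as force fades (deactivation), which can conceal badly impaired inactivation.

**What should she measure?**
She should pressure-clamp cell-attached patches from both groups. She should compare peak/end current over 500 ms near saturation, then compare −60 mmHg peaks with and without 500 ms of conditioning at −20 mmHg. Both must match.

**Does indentation always conceal defects?**
Results differ between laboratories, so she should check by testing a known slowly inactivating mutant both ways.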